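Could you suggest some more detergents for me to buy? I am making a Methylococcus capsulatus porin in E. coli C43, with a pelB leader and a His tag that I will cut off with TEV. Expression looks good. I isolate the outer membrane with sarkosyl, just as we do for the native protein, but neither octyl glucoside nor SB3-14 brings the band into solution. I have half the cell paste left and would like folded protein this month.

Stubborn pellets like yours can arise during the sarkosyl step, which may make a porin in E. coli unextractable despite working in the native host. More detergents may therefore not help, and your protein may be folded.

Prepare total membranes from some remaining paste. Try 1% SB3-14 and 5% Elugent separately, each with and without prior sarkosyl. Ultracentrifuge, then blot matched amounts of all fractions, wash included. The evidence is sparse, so omit sarkosyl only if recovery improves. Before scaling up, test cleavage in your chosen detergent, because SB3-14 can disable TEV.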